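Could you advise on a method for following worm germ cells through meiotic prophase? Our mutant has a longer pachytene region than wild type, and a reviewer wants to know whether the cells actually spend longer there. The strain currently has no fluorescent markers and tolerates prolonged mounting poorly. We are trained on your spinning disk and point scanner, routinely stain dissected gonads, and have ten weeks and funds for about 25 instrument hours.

I would use an EdU pulse and chase on fixed gonads. It measures transit time without markers or live mounting, and separates a longer stay from simply having more cells. Avoid converting length to time at one row per hour, because nuclei slow to roughly 0.6 rows per hour by late pachytene, and your mutant may differ.

- Soak adults, staged 24 hours after L4, in about 0.5 mM EdU for 15 to 30 minutes, or feed them labelled bacteria. Wash and chase on unlabelled food at 20°C. Pilot this first, raising the dose if the signal is weak.
- Dissect both strains at 0, 8, 16, 24, 36 and 48 hours, extending to 60 or 72 if the label has not left pachytene in either strain.
- Stain with DAPI and a stage marker such as SYP-1 or phosphorylated SUN-1, alongside the click reaction.
- Score the stage of the most advanced labelled nuclei. The interval between their entering and leaving pachytene gives its duration.

Use the spinning disk at 40x or 60x with 0.5 µm steps. Eight gonads per strain and time point, in three repeats, makes about 290, or roughly 19 hours at four minutes each. Allow two weeks for the pilot, five for repeats and three for analysis.

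Count pachytene nuclei and ovulation rate too, and check for sperm, because sperm depletion slows progression. If transit time is unchanged, look for increased germ cell production or reduced apoptosis. If EdU labels poorly, injecting fluorescent nucleotides into the gonad allows the same chase. For speed within late pachytene, photoconverting three rows of Dendra2::H2B nuclei and imaging ten hours later is more precise, but needs a cross and two brief mountings.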